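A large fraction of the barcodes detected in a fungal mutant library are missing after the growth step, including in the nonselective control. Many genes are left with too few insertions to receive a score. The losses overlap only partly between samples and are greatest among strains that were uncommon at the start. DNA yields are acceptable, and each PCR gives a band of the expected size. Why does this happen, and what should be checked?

This pattern points to a sampling bottleneck: rare strains are lost by chance when too few cells or genomes pass through a step. Good DNA yields and PCR bands say little about diversity. Check these in order:

- Too few cells may have founded the culture. Measure viable counts and germination, then use at least 200 to 1,000 viable cells per strain at inoculation and every transfer.
- Growth or harvesting may have been uneven. Look for clumps, pellets and wall growth, and homogenize the entire harvest before taking a portion.
- The PCR may contain too few genomes. For a 40 Mb genome, 100 ng is about 2.3 million copies. Quantify by fluorescence and pool reactions to reach at least 200 copies per strain.
- Sequencing may be too shallow, especially if a few strains dominate. Aim for 100 or more usable reads per strain, and shorten growth if there is a takeover.

To locate the loss, sequence two PCRs from one extract and two extracts from one culture. Disagreement between PCRs implicates template or depth, while disagreement only between extracts implicates subsampling. If both agree but cultures differ, the loss occurred during inoculation or growth, and the experiment needs repeating at larger scale.

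For the existing data, filter on starting abundance only, because discarding final zeros also removes truly sick mutants.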